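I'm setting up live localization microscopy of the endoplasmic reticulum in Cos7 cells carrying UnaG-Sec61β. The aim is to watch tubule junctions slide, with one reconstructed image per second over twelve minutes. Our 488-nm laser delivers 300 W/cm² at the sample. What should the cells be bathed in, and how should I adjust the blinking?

Bathe them in an oxygen-scavenging medium with bilirubin: high-glucose DMEM without phenol red, plus 75 mM HEPES (pH 8), 2% w/v glucose, glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin at 300–1000 nM.

Keeping air in the medium sacrifices photons, and prolonged exposure at your intensity stops unprotected Cos7 cells moving. With these additives they live more than three hours after as much as 15 minutes of illumination. UnaG still blinks, and its bright state lasts roughly fivefold longer as isolated protein. Fixed-cell molecules are brighter too, though the size of the live-cell benefit is unknown.

Skip ultraviolet activation. If spots overlap, try less bilirubin first, but that slows acquisition. For one-second images, accept the overlap and use high-density analysis. Limited evidence from this organelle suggests that counts settle near half their initial level, so watch yours over time.

Afterwards, compare motion, shape and viability with unilluminated cells in both this and normal medium. Provided the cells tolerate it, make all twelve-minute movies with the enzymes and bilirubin together.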